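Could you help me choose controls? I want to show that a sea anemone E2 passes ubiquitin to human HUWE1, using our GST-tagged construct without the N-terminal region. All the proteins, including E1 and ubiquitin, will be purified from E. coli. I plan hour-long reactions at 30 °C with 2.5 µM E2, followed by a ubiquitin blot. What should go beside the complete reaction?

Most people would worry about a host E2 contaminating the preparations, but E. coli has no ubiquitin system to supply one.

I would think harder about the gap between what you add, a whole protein, and what you claim, a single reaction. If the control simply leaves the addition out, all its incidental effects get counted towards the claim. Fly physiologists meet this when the driver used to express a gene in muscle alters synaptic responses by itself, and comparison with normal flies implicates the gene.

Your equivalent of the driver is the folded E2, apart from its active site. Truncated GST-HUWE1 can make polyubiquitin with an E2 variant that has no catalytic cysteine, while making none without it. The evidence is limited and the mechanism unknown, but you could report a handover that never happens.

So don't rest transfer on a no-E2 lane. Make the catalytic cysteine-to-alanine mutant, purify it identically, and check that it is folded but unchargeable. Run it at 2.5 µM beside the wild type and the usual omissions. Separately, charge the E2 without ligase for up to ten minutes at room temperature. A nonreducing gel should show a band about 8.5 kDa higher, lost on reduction. You need both that thioester and a cysteine-dependent smear. If the mutant smears too, follow discharge of purified, charged E2 onto HUWE1 without E1.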